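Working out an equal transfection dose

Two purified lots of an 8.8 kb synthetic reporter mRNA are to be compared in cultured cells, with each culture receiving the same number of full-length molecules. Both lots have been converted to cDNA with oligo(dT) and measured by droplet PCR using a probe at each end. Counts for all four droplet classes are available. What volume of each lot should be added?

Remeasure with the RNA partitioned before reverse transcription. Otherwise, unfinished cDNAs masquerade as broken RNA and inflate the required volume.

Suppose droplets independently receive intact molecules, 5′ pieces and 3′ pieces at means L, x and y. The fractions lacking 5′ signal, 3′ signal and both are u = exp(−L − x), v = exp(−L − y) and w = exp(−L − x − y). Hence L = ln[w/(uv)], and dose volume equals desired copies × droplet volume/(L × total dilution factor).

This assumes every end is detected, which neither workflow guarantees. Since labs obtain inconsistent results for unknown reasons, first test similarly long RNA of established integrity.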